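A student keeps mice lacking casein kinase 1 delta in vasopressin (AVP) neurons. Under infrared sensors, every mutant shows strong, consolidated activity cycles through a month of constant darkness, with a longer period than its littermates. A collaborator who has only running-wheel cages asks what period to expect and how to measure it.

**When would sensor records predict running poorly?**

They can mislead when the clock is weakened. Mice lacking Bmal1 in AVP neurons usually stay faintly rhythmic under sensors, yet mostly lose wheel rhythms after 10–20 days in darkness.

**Does that concern these animals?**

No. Their cycles stay strong all month, and period changes in robust mutants generally agree across assays.

**What should the collaborator do?**

Expect similar lengthening, and compare ordinary periodogram estimates between mutants and littermates. Findings vary between laboratories, so confirm the prediction on the new actograms.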